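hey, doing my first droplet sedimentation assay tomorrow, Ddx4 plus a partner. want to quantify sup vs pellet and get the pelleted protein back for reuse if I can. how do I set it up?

Form the droplets, spin them down, and run matched fractions on a gel. Ddx4 droplets usually redissolve with high salt and gentle warming, so reuse is realistic.

1. Clear both stocks at about 20,000 g for 10 minutes, keeping Ddx4 in 300 to 500 mM NaCl.
2. Set up 50 µL reactions in low-binding tubes, diluting into 20 mM Tris pH 8 and 1 mM TCEP to a final 100 to 150 mM NaCl, counting salt from both stocks. For the disordered N-terminal region, try 25, 50 and 100 µM with a fixed amount of partner. Include each protein alone and a mixture at 500 mM NaCl.
3. Incubate for 15 minutes at room temperature and check a little under the microscope. If there are no droplets, lower the salt or add protein. Save 5 µL as input.
4. Spin at 16,000 g for 10 minutes at the same temperature, since cooling promotes Ddx4 condensation. Point the hinges outward, as the pellet may be invisible.
5. Transfer all the supernatant with a fine tip. Don't wash the pellet, because that dissolves some of it.
6. Resuspend the pellet to the volume you spun in buffer with 500 mM NaCl. Allow 10 minutes, warming to 30 °C if needed.
7. Load equal volumes of input, supernatant and pellet, stain with Coomassie, and quantify unsaturated bands. The fraction pelleted is P/(S + P), and S + P should roughly match the input. Aim for three replicates.

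For reuse, spin the remaining resuspended pellet again and keep the supernatant. It will contain any partner that came down, so separate them by size exclusion or an affinity tag in high salt if needed. Check that it still forms droplets before relying on it. If the partner makes the pellet resist salt, try 0.5 M pH-adjusted arginine while it's fresh, as this dissolves some condensates that salt doesn't.

If the two proteins run together on the gel, label one fluorescently. Rinsing an emptied tube with SDS sample buffer will reveal anything stuck to the plastic.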